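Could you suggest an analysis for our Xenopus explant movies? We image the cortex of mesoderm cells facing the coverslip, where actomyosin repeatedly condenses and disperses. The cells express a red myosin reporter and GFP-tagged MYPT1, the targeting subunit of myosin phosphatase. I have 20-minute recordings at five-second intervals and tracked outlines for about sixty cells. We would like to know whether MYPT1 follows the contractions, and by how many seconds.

The decision that matters most is where you measure. Use a small region where myosin gathers, and compare it with the entire cell. In fly follicle cells, the phosphatase moves toward the myosin patch while its overall basal level holds nearly steady. If yours does likewise, a large mask will add the brightening patch to its dimming surroundings and show almost nothing. With an evenly supplied patch covering a fifth of the surface, even a mask trimmed to 70% of the cell loses about nine tenths of the amplitude.

1. Align each cell's frames on its centroid and make a time average of myosin.
2. Put a small square on the brightest medial patch, within its half-maximum contour and clear of cell contacts. Do not consult MYPT1 when placing it.
3. Hold that position relative to the cell, since picking bright pixels afresh in each frame can manufacture correlation. If the contractions travel, you will need a region that follows them.
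4. Record both channels' means in the square and in the full outline. Correct for bleaching and divide each trace by its mean.
5. Read the period from the local trace's first autocorrelation peak after zero lag. The delay is the τ that maximizes corr[myosin(t), MYPT1(t + τ)], with positive values meaning MYPT1 follows. Phase is 360° × delay / period.
6. Analyze the full-outline traces identically. A rhythm confined to the square suggests redistribution, while a rhythm at both scales suggests net recruitment.
7. Try several square sizes in a few cells, because no best size is established. Adopt the smallest with a stable delay as your rule. Redistribution should give weaker pulses in larger squares and dimming around the patch.
8. Image an inert fluorophore to check for contraction and focus artifacts, and stain endogenous MYPT1 at different pulse stages to validate the tag.

Frog cells may differ from fly cells, so inspect both scales before concluding anything.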